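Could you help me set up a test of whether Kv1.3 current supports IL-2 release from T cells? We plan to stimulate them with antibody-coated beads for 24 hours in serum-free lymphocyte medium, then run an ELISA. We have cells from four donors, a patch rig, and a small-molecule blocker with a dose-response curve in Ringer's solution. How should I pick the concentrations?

Your curve belongs to one liquid, and your experiment will happen in another. Potency doesn't always survive such a move, possibly because compounds bind to ingredients or decompose. If yours weakens, the T cells will keep their current, and you could wrongly decide that IL-2 release doesn't need it.

A channel blocker can lose much of its effect within minutes in medium, even without serum. The evidence is narrow, so for your compound this is a suspicion to check.

Prepare concentrations from the Ringer's dose to several tens of times higher, each in fresh Ringer's, in your medium warmed for 15 minutes, and in medium kept with cells for 24 hours. Apply them to voltage-clamped cells expressing Kv1.3, with drug-free medium as a control. Then extend your ELISA series to a dose that still blocks strongly after 24 hours. Without that, call unchanged IL-2 inconclusive.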